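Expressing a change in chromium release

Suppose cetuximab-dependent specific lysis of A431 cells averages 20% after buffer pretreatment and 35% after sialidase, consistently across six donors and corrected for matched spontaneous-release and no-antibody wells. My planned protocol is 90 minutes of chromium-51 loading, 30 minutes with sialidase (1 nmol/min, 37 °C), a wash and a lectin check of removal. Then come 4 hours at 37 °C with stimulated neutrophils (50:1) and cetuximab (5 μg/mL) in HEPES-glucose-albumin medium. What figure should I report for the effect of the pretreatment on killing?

Let's put the two numbers on the board: 20% lysis after buffer and 35% after sialidase. Before we subtract, we should ask whether anything in the protocol distorts that gap.

Could the enzyme simply make the cells leakier, or provoke killing without antibody? We have matched spontaneous-release and no-antibody wells, so both effects are already subtracted. The wash also leaves little enzyme to act on the neutrophils.

Next, our A431 cells are alive, and the lectin check only describes them at the start. Could they replace their sialic acid during the four hours? Some will return through new synthesis and recycling, but restoring the whole surface generally takes many hours to a day or more, while neutrophils engage coated targets early. To mask the effect, recovery would have to be largely complete before that engagement, and a consistent gain in six donors argues against this. Partial recovery would, if anything, shrink the gap. It also belongs to what we set out to measure, which is the effect of a single pretreatment, so we have nothing to correct.

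We can therefore report that sialidase pretreatment raised cetuximab-dependent specific lysis from 20% to 35%, an increase of 15 percentage points, in a four-hour assay at 50:1. We attach a confidence interval from the six paired donor differences. We can add that this is 1.75-fold, or a 75% relative increase, but we should avoid writing "a 15% increase", which is ambiguous.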